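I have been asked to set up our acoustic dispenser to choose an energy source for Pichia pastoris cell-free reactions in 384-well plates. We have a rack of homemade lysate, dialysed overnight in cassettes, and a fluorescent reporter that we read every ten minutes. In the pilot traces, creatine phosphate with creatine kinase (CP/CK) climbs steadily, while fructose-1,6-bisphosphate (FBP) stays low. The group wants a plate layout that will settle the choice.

However many wells I fill, they will all share that dialysis step. CP/CK brings its own enzyme, but FBP needs the lysate's glycolysis, and dialysis probably washes out small molecules that the pathway uses. Without desalting, the order in Pichia can flip, with FBP yielding roughly double. The evidence is limited, so my plate has to check it.

First I need fresh lysate. I will bead-beat cold, clarify, and dialyse only half. Each half gets each energy source at 20 mM, with 35% lysate, the same reporter and no-template wells.

Could I just dispense NAD and phosphate into the old stock? That does not seem to restore FBP's advantage, and the missing components are unidentified. NAD can even depress yield in crude lysate. I will give the crude half all eight on-or-off combinations of 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate in triplicate, keeping only what helps.

Later plates will tune each source jointly with magnesium, potassium, buffer and nucleotides. If crude lysate with FBP at least equals our best CP/CK condition across independent batches, I will recommend it.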